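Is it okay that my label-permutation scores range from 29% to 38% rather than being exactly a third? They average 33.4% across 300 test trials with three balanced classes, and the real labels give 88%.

Yes, that is just what chance should look like. With 300 trials and a one-in-three chance of being correct, the standard deviation of accuracy is about 2.7 percentage points, so roughly 95% of permutations should land between 28% and 39%. Your range fits that, and the 33.4% mean is where it belongs. The real score of 88% is about 20 standard deviations above it.

For the write-up:

- Report the real accuracy, the permutation mean and range, and the number of permutations.
- Calculate p as (b + 1)/(N + 1), where N is the number of permutations and b is the number scoring at least as well as the real labels. Your b is zero, so 999 permutations would give p = 0.001. Expect the range to widen to around 25% to 42% if you run that many.
- Give the 88% its own uncertainty, which is a 95% confidence interval of about 84% to 91% for 300 independent trials.

You can go ahead with the result.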